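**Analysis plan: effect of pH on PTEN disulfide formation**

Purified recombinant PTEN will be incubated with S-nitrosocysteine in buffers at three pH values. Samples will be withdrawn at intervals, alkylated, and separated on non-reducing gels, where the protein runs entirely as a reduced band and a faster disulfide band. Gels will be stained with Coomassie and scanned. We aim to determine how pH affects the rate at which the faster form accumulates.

**Choice of measure.** Band ratios can understate PTEN oxidation on immunoblots when S-nitrosocysteine generates a form that the antibody recognizes poorly. Such blots call for measuring loss of the reduced band and confirming its return with DTT. Our readout is Coomassie staining, which requires no epitope and stains both forms essentially alike. We will therefore use the standard ratio.

**Quantification.** We will load amounts within the stain's linear range, subtract local background, and integrate both bands. The outcome for each lane will be **100 × disulfide/(disulfide + reduced)**. A sample taken before treatment will establish the starting value, and protein incubated without S-nitrosocysteine will track air oxidation at each pH.

**Comparison.** Each condition will be run as three independent reactions. We will estimate an initial rate from the early, linear portion of each time course and report differences between buffers with confidence intervals.

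**Scope.** Conclusions will concern the mobility-shifted disulfide only, since modifications that leave migration unchanged are counted within the reduced band.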